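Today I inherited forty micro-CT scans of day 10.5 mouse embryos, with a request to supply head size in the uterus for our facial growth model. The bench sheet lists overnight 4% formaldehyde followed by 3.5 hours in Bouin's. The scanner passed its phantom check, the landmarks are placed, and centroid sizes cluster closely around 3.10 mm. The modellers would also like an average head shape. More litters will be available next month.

The phantom tells me that the scanner measured these heads correctly, but they had already been through Bouin's. I should expect that to remove a little over a quarter of their linear size, probably by dehydration. A stock allowance of 10–20% would fall well short.

Fresh size is measured size divided by the fraction retained, so I get 3.10 / 0.735, or about 4.2 mm. Adding back 26.5% would give only 3.9 mm. Centroid size is the square root of the summed squared distances of landmarks from their centroid, which makes it a length, so no cube root applies. I will report the measurement, factor and rounded estimate together.

That estimate is provisional. The factor has thin support, other labs' findings are mixed, and using it in three dimensions assumes similar shrinkage along every axis. I can check it with next month's litters:

1. I will split each litter between our protocol and overnight 4% formaldehyde with 5% glutaraldehyde, staging by tail somites. The second group gets an hour in iodinated contrast agent before scanning.
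2. I will photograph every embryo submerged, in the same resting position, when fresh, after fixation and after scanning.
3. Using identical landmarks, I will divide each step's mean centroid size by the fresh mean, separately for each fixative.
4. I will superimpose the landmarks, regress out somite stage, and calculate each embryo's Procrustes distance from its fresh configuration.
5. I will reposition and remeasure about ten embryos on separate days to see whether processing effects exceed my error, watching for changes in how they rest.

The average shape needs a warning, since rescaling cannot undo distortion. The 5% mixture should lose under a tenth of linear size and hold shape better. Using 1% glutaraldehyde might retain slightly more size, but those heads can deform when scanned in air.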